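When can a signal be assigned to a single substance?

Bacterial polysaccharide binds Congo red, so dye missing from a centrifuged culture is taken as a measure of it. However, the antibiotic gentamicin can precipitate the dye, and the calculation books that loss as polysaccharide too.

Proteins left after cells are washed with detergent are used to judge binding to microtubules. But nuclei also remain, and dynein rises when microtubules are dismantled, probably by gathering on the nuclear surface. Neither signal can be interpreted until its sources are distinguished.

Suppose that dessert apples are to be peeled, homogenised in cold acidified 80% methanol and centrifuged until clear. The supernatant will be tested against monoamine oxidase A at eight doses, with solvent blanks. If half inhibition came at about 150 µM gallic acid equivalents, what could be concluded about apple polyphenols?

Here the dose counts one class of substance while the response is open to all, so unlisted inhibitors are booked to that class. Lost enzyme activity corresponds to lost dye, and the supernatant, like the cell residue, holds more than intended. As with the dye, the named component's share can be overstated, although the effects need not add and separated polyphenols can prove more potent than the crude extract. The result would establish only that the extract inhibits.

Clear apple extracts retain thaumatin-like protein, probably because it is unusually stable and tissue water dilutes the methanol. The isolated protein fraction itself inhibits the enzyme. Check extract from 20–35 mg of flesh by reducing 15% SDS-PAGE, expecting a Coomassie band near 33 kDa. Separate it on Superdex 75, confirm that the polyphenol pools lack the band, and remeasure their gallic acid equivalents. Assay crude extract and fractions, reporting the protein's potency in protein units.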